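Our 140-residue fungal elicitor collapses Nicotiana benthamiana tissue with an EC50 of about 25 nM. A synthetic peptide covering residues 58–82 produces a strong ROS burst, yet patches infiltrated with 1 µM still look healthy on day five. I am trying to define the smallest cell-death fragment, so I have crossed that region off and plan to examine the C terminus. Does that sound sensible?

Put residues 58–82 back on your list. Healthy patches cannot exclude them, because a peptide that triggers only ROS when free may kill when carried on another protein.

Purify that segment with an N-terminal His tag and maltose-binding protein (MBP) left attached. Infiltrate it at 1 µM alongside the free peptide, identically purified MBP and the full-length fusion, scoring days two to five in three independent experiments. If it kills, trim it as a fusion. If it fails, check its mass and try a longer fusion before moving on. Synthetic peptides remain useful for mapping ROS.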